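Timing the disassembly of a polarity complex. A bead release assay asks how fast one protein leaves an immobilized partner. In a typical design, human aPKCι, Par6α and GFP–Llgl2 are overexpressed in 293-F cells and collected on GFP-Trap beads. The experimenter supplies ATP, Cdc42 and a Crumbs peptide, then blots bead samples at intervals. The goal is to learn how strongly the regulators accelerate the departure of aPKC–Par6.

Washed complex sheds about 80% of its aPKC–Par6 within minutes of meeting ATP, even at 16 °C with no regulators present. Little acceleration can be seen against that background. The likely cause is an empty nucleotide pocket, which lets ATP skip a slow ADP release step, although the assay itself reports only dissociation.

The remedy is to preload with 10 µM ADP in buffer containing 10 mM MgCl2 at 16 °C. Then add 100 µM ATP with 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 peptide. Release now requires both ATP and regulators to be efficient, and finishes in about 15 minutes.

Is preloading certain to work? It works for this preparation under these conditions, but there is no assurance for other isoforms, other isolation methods, membranes, millimolar ATP or 37 °C. Therefore, compare mock-treated and preloaded beads from one batch, giving each ATP with and without regulators and blotting at 2.5 and 15 minutes. Adopt preloading when it suppresses the fast release and the regulators restore it.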